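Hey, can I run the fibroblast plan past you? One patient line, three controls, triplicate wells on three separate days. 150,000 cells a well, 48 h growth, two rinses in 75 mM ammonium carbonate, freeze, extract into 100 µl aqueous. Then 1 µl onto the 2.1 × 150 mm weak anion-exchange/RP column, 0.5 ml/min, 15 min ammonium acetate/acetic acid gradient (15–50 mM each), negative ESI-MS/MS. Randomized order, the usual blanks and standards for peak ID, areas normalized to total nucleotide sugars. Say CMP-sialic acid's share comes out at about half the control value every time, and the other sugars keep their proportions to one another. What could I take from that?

After 48 hours of growth, the cells meet two brief rinses and are frozen. CMP-sialic acid is charged and stays inside intact cells, and its pool is unlikely to turn over much during rinsing. Its main chemical weakness is acid hydrolysis, but no acid is specified in the extract, and it should last through a run if kept cold and near neutral. The acetate mobile phase is at roughly pH 4.7, and exposure lasts only minutes. Losses should be small, and randomization prevents waiting time from consistently penalizing the patient samples.

At the electrospray source, the molecule competes with whatever elutes alongside it. To create this result, however, an interferent would have to halve its response specifically in the patient line, on all three days, while leaving the other sugars' proportions intact. Each injection contains only 1% of a well, roughly a few thousand cells' worth, on a column running at 0.5 ml/min. The volatile rinse removes most medium salts, and anion exchange retains nucleotide sugars beyond the unretained material. Some suppression is possible, but it should be similar among fibroblast extracts, making a selective twofold artefact unlikely.

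Normalization could also lower a share because other components rose. Here all the other sugars would have to roughly double together, which is much less plausible than one pool falling, although shares alone do not give amounts per cell.

The reasonable reading is that this patient's line has a reproducible, selective reduction of CMP-sialic acid to about half the control level, relative to the other nucleotide sugars. That fits altered sialic acid metabolism, such as reduced synthesis or activation. It does not identify the responsible step, establish reduced glycan sialylation or generalize beyond this line. Measuring ManNAc and free Neu5Ac, followed by rescue with the candidate gene, would help locate the cause.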